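A light-inducible RNA editor built from split Cas13 and an intact, hyperactive ADAR2 deaminase domain edits in darkness without being guided to its target. In transiently transfected cells, overexpressed E488Q/T490A deaminase restores some signal from a stop-codon reporter with no guide. It does so on a single Cas13 half, and also on an unrelated RNA-binding protein with no Cas13 present. Blaming all dark signal on reassembly or guide annealing therefore misses a source that neither a new guide nor a tighter switch addresses.

Light controls recruitment, but the deaminase is active throughout. Its share of the complete editor's leak isn't established. The targeting guide adds background, though only slightly with the deaminase fusion alone, and the split site also changes the leak. Light still raises editing above this background, so the editor remains usable where some leak is tolerable.

Find the source before redesigning. Compare the reporter alone, the reporter plus the deaminase-bearing half without a guide, and the complete editor in darkness and light. Run both the half and the complete editor with targeting and non-targeting guides. Keep deaminase expression comparable, normalize to a second luciferase on the reporter plasmid, and confirm editing by sequencing RT-PCR products. Judge induction against the complete editor in darkness, because using the reporter alone as the baseline hides the leak.

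If the half without a guide approaches the complete editor's dark signal, compare deaminase variants in both light and darkness. Expect a trade-off: E488Q/T490A gives more induced signal and more leak than less active variants, so don't count on a quieter one to improve the light-to-dark ratio. Lowering deaminase expression is also worth trying, but its benefit isn't established.

If the leak needs the targeting guide, see whether it survives with only the deaminase-bearing half. Persistence points to the guide, and loss points to reassembly. For reassembly, compare split sites; in PspCas13b, N351/C350 gives less background than N761/C762. When redesigning guides, don't default to short spacers. On one target, a 50-nucleotide spacer with a mismatch distance of 40 edits better than 30-nucleotide designs, and whether shortening reduces leak isn't established.

The guide-independent signal is known from one reporter under transient overexpression. Whether it extends to endogenous transcripts, low or stable expression, or split deaminases is open, so run the controls there too.

Let the no-guide control decide where to start. If it reproduces most of the dark signal, work on the deaminase first, and keep a change only if enough induced editing remains.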